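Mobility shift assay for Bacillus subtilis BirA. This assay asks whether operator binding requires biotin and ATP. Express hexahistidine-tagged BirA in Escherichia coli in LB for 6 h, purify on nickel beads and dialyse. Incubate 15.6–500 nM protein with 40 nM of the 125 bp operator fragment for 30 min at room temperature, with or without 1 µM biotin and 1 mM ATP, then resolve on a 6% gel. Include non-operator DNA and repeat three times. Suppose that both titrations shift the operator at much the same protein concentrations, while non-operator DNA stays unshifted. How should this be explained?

A comparison with and without ligand relies on the purified protein starting out empty. That is usually reasonable for a repressor whose small effector exchanges quickly and washes away during purification. BirA is different because its effector is its own reaction intermediate, biotinyl-5′-AMP, which it makes from biotin and ATP and holds tightly until an acceptor protein takes the biotin. Six hours in E. coli growing in LB supplies both substrates, while the overexpressed ligase greatly outnumbers the available acceptor. The buried adenylate is protected from hydrolysis and can survive nickel purification and dialysis.

Carry-over would need to be substantial to explain the result, but it need not be complete. If half the protein were loaded, the titration without additions would move by roughly one twofold dilution step, which could easily look much the same. Such occupancy is plausible here.

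The probe concentration could conceal a difference as well. Shifting 40 nM operator takes at least 80 nM monomer if BirA binds as a dimer, so affinities well below that range all give similar curves. This would help a partly loaded preparation to resemble a fully loaded one, although it is a less likely sole explanation because empty BirA is expected to bind weakly. The unshifted control DNA establishes sequence specificity but says nothing about ligand occupancy.

The likeliest explanation is therefore that BirA was purified with biotinyl-5′-AMP already bound, and the result does not show that binding is independent of biotin and ATP. The protein should be discharged with excess apo-AccB acceptor domain without ATP or biotin, or with neutral hydroxylamine, and then repurified. Biotin transfer to the acceptor without added substrates would confirm the carry-over. The titration should then be repeated with less probe and with neither ligand, each alone, and both. Binding is expected to weaken markedly after discharge and to return with biotin plus ATP.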